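Does a failure to bind mean that nothing is there? In fixed brain, astrocytes that contain GFP may barely take up its antibody. Fixation probably conceals the binding sites, and heating the sections makes these cells stain strongly.

Similarly, some antibody fragments ignore closed HIV envelope assemblies while attaching to single subunits. Every assembly contains their target, but adjacent subunits probably cover it. Both cases suggest that binders overlook whatever isn't exposed.

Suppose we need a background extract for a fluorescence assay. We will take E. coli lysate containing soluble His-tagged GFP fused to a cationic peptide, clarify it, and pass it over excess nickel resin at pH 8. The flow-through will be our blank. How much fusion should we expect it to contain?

Removal by binding takes away only molecules with an available site. Here the resin replaces the antibody, and the tag may be covered by aggregation or host proteins, though that is unproven. These fusions often pass through, so expect possibly substantial carryover, an inflated blank and falsely low sample readings. Heat would damage the extract, so use the treatment that improves nickel capture.

1. Add sarkosyl to 0.2% before clarifying.
2. Mix gently for 15–18 hours at room temperature.
3. Spin, filter, load and collect the flow-through. To recover the fusion too, include 0.2% sarkosyl in the imidazole elution.
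4. Dialyse the extract, and blot it for GFP beside untreated flow-through. Accept it only if the remaining fusion is negligible for your assay, and give your samples the same incubation and dialysis, since dialysis also removes small molecules that contribute to the background.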